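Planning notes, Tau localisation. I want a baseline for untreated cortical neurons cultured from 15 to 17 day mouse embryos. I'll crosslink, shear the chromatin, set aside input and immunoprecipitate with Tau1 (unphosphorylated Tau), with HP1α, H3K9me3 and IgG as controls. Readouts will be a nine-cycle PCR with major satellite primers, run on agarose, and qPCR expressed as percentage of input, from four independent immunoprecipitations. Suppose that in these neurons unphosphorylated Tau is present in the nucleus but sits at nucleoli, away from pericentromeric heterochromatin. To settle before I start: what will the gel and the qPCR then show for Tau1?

I'm borrowing a method worked out largely on dividing cells and single-copy loci. It assumes that background DNA is too scarce to amplify readily, that shearing separates neighbouring regions, and that the protein stays where it was fixed. Do those assumptions hold for satellite DNA in neurons?

Major satellite makes up several percent of the mouse genome, so some will stick to the beads with any antibody. Could that look like Tau binding? Nine cycles give at most about 500-fold amplification, enough to reveal satellite in nanograms of input. Background recovery, roughly 0.01 to 0.1% of input, should leave little or no band. The qPCR will detect it, but abundance raises input and background together, so it cancels in percentage of input. To mislead me, Tau1 would have to carry several times more stray chromatin than matched IgG, and abundance alone gives no reason for that.

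Neurons also often have chromocentres beside their nucleoli, and some mouse ribosomal DNA arrays lie near centromeres. But formaldehyde links molecules in close contact, and fragments of a few hundred base pairs break that linear connection. With Tau away from the heterochromatin, any contribution should be small.

Finally, neurons are rich in cytoplasmic Tau, which could bind DNA after lysis. However, fixation ties up much of it, and new, uncrosslinked contacts would have to survive detergent and high-salt washes. I doubt that enough would remain to mimic enrichment.

So I expect the Tau1 lane to be blank or very faint, like IgG, while input, H3K9me3 and HP1α give clear satellite products, possibly as a ladder. In qPCR, Tau1 should give a measurable but low percentage of input, close to IgG and well below both positive controls. That baseline would correctly show no enrichment at major satellites.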